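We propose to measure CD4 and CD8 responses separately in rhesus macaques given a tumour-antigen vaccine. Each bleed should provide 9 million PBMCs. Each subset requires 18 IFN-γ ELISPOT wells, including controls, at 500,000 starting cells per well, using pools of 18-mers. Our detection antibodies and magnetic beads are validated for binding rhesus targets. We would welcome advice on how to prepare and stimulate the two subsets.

Species cross-reactivity would be the usual concern, but your validation covers it. The difficulty is that two measurements must come from a sample big enough for one. Keeping both sides of a separation solves that only if the captured cells work without their neighbours, and cell types differ in this. Here, two depletions would leave nine wells per subset, while capturing the wrong subset could make the vaccine seem poor at inducing it.

Human CD8 cells on Dynabeads, with no added presenting cells, respond about as well as CD4-depleted PBMCs, probably by displaying peptide to each other. Limited evidence suggests that human CD4 counts fall roughly threefold with either capture or the CD8 peptide dose. I suspect that macaques are similar, but that needs checking.

Pilot a single separation with five to ten anti-CD8 beads per expected CD8 cell. Resuspend each fraction in 1.8 ml and plate 100 µl per well, starting at 3.3 µg/ml per peptide for bound CD8 cells and 0.33 for the unbound CD4 fraction. In known responders, titrate both with matched DMSO, and adopt the method if the bound cells match CD4-depleted PBMCs from equal starting numbers.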